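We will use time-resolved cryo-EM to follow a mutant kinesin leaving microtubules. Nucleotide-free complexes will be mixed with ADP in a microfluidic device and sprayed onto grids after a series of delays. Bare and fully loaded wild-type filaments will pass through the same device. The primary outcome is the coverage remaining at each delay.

Fitting the decay of the 80 Å layer line would overstate detachment if heads loosen before leaving, because disorder also erases that reflection.

We will instead compute real-space averages at every delay, without sorting by decoration. Wall-scaled, axially averaged profiles will supply M, the integral over a broad exterior band. Coverage will be (M − M_bare)/(M_saturated − M_bare). Density that persists as the reflection fades will be classified as disordered binding.

Because this estimator is unproven, we will check the starting and equilibrium states by co-sedimentation in matching solutions.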